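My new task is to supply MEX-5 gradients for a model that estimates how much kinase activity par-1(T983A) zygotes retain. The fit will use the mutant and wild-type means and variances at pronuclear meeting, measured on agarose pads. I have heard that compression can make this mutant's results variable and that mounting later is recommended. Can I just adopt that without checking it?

I should check. Compressed mutants can vary, and my model would treat any mounting shift or scatter as kinase biology. Late mounting is the leading option, but pads might affect older zygotes too. I will compare means and variances at meeting for both genotypes, mounted early and late, with and without spacers. Late means migration is already under way at coverslipping, which two visible pronuclei do not establish. If only early embryos differ, I will fit the late ones. If pads affect those too, I will try spacers before fitting.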